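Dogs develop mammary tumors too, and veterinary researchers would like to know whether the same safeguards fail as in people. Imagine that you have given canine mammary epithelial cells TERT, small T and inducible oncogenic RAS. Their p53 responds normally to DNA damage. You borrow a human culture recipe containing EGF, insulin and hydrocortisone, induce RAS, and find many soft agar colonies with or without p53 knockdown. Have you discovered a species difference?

Before crediting the dog, examine the recipe. In the corresponding human cells, continuous exposure to those supplements can allow colonies despite intact p53, possibly because well-fed cells escape the stress that activates it. Once the control grows freely, knockdown has little left to reveal.

So give the cells a lean start. Rinse away the old medium, and leave EGF, insulin and hydrocortisone out of the bottom agar, top agar and overlay, while including the RAS inducer in each. After three days, return to complete medium with inducer. Feed every two to three days and count at roughly three weeks.

We are extrapolating from one human system, so compare delayed and continuous supplementation in both canine lines, with uninduced wells too. If controls still flourish, check for serum or pituitary extract and extend the delay. If nothing grows, check viability and shorten it.

Should control colonies dwindle while knockdown colonies persist, the medium was hiding a role for p53. Your claim is then that p53 restricts colony formation after temporary supplement deprivation.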